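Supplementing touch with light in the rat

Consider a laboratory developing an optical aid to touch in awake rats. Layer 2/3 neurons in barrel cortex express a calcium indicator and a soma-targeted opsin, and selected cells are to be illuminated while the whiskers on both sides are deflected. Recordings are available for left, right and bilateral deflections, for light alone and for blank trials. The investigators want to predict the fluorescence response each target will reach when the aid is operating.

Sort the targets by how well the whiskers drive them before predicting anything. Touch recruits inhibition, but the net cost is uneven. Well-driven cells reach about the sum of their separate responses, whereas untuned and oppositely tuned cells fall short. A blanket discount therefore underestimates the first class, and simple addition overestimates the rest.

1. Classify cells on trials set aside for the purpose. Obtain side preference from the area under the ROC curve (AUC) between contralateral and ipsilateral trials. Obtain responsiveness from the AUC between stimulus and blank trials, rescaled as 2 × AUC − 1. Expect tuned targets that also respond well to light to be scarce, even in ensembles chosen for tuning.

2. For each class, measure the mean response to light alone, P, and to the bilateral deflection alone, S.

3. Predict P + S for well-driven, contralateral-preferring cells. Predict P + S − D for the others, provisionally taking D as 0.1 ΔF/F. If P is 0.45, a driven class with S = 0.25 should reach 0.70. An untuned class with S = 0.02 should reach only 0.37, which is less than light produces alone.

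4. Run a pilot that interleaves light, whisker, combined and blank trials. With C as the combined response, calculate D = P + S − C for each class and session. When sizing the pilot, allow a standard deviation of roughly 0.1 across target groups, and consider a smaller D as well.

5. Plot D against responsiveness, and check that it approaches zero in the most responsive cells. Across sessions, C − P should also fall as the sensory response of non-targeted neurons grows. Those neighbours are not an untouched control, since photostimulation can remove about a fifth of their sensory response.

The starting values rest on limited evidence from mice, so the rat pilot must replace them. It is unsettled whether the suppression subtracts or divides, so measure D again whenever P changes. Finally, additive fluorescence does not show that spikes add linearly or that tuned cells escape inhibition.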